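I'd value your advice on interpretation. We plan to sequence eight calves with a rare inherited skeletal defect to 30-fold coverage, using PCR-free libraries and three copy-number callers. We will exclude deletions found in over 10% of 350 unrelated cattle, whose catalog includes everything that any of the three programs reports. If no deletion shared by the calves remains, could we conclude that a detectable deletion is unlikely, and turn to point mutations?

Your inference rests on a measure of commonness that accepts uncorroborated reports from several methods. That measure combines real occurrences with every method's false ones, so one unreliable method is enough to make something rare look ordinary.

In your catalog, a program that often mistakes low coverage at some locus for a deletion could assign it to many normal cattle. If your calves really lack that segment, their deletion would be excluded as a common variant. You would abandon the right class of mutation after having detected it. I know this failure from tumor fusion calling, so treat it as a possibility in cattle until you have looked at who reported the excluded deletions.

Before interpreting an empty list, retain the supporting callers for each deletion in the calves and the reference animals, and apply agreement ahead of the frequency cutoff. Start by counting an animal only when two of the three concur, and work out each program's separate frequency too. If a deletion is common according to just one, set that vote aside and inspect the other evidence in the calves. Sizes that only one program can detect need their own review. Finally, pass some confirmed rare deletions through the pipeline, leaving their carriers out of the catalog. If those survive and the calves still share nothing, check the excluded deletions for any that are homozygous in the calves but not in the reference animals, since healthy carriers of a recessive defect can exceed 10%, and only then move on to point mutations.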